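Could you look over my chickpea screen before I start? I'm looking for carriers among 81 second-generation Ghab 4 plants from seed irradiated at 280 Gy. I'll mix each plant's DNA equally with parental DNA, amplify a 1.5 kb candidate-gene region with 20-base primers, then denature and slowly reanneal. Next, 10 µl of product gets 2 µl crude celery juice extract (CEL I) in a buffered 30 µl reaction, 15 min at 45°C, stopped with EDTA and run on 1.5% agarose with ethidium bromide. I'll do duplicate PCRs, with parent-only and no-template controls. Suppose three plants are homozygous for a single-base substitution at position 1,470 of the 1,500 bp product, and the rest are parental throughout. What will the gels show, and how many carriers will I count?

Imagine finishing with agreeing duplicates, a clean parental band and an empty no-template lane, yet missing every carrier. Those controls check amplification and background, but none shows that a mismatch would produce a visible band.

Heteroduplex formation should be fine. Position 1,470 lies just inside the reverse primer site at 1,481–1,500, so the substitution is copied, and mixing with parental DNA makes about half the reannealed molecules mismatched. Could the crude extract fail to cut? Batches vary, but celery extract under these conditions normally cleaves enough to see on agarose, so that is an unlikely cause.

The trouble is what cleavage produces here: fragments of about 1,470 and 30 bp. The large one is only 2% shorter than the uncut product, and on ordinary 1.5% agarose it will merge with that abundant band. The small one carries at most about 1% of the lane's DNA, even if every heteroduplex is cut. It will stain poorly and diffuse or run off. More enzyme would not help.

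Expect a single band at about 1.5 kb in all 81 plants, indistinguishable from the parent, and a count of zero carriers although there are three. Redesign the primers, or use overlapping amplicons, so that every base of interest lies at least 150–200 bp from the ends of one product. Extending this product by 300 bp would give readily separated fragments of about 1,470 and 330 bp. Include a known mismatch as a positive control, and sequence any hits.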